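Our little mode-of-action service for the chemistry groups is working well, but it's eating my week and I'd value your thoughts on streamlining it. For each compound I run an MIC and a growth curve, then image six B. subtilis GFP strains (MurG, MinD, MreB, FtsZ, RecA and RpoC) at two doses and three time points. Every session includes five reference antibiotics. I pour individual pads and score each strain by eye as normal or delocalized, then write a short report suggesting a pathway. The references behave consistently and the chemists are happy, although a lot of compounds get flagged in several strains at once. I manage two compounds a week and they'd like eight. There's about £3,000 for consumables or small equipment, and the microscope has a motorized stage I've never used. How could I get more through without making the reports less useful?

I'd screen for membrane activity first and image fewer conditions. Depolarization alone displaces MinD, MreB and FtsZ and can cluster MurG, so many of your multiple hits may be one effect.

1. Run MICs for all eight compounds together, taking growth curves from the same plates if you have a reader.
2. Test for depolarization with 1 µM DiSC3(5) and for permeabilization with propidium iodide, using gramicidin and nisin as respective positives. Include cell-free wells to catch dye interference. Report rapid, strong positives as membrane active, noting that a second target remains possible. Without a fluorescence reader, use MinD at five minutes.
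3. Image the rest in all six strains at one dose, around twice the MIC, at 10 and 45 minutes, since DNA damage responses take longer. That cuts 36 conditions to 12.
4. Cast multipad slides, save the stage positions and use autofocus. Stagger dosing and image promptly, because oxygen starvation also delocalizes MinD.
5. Bring solvent and one rotating reference to each session, running all five monthly.
6. Score blind against reference images, straight into a report template. For MurG, large foci alone don't show wall inhibition, so note whether the small foci persist (as with valinomycin), vanish (vancomycin) or give way to cytosolic signal (nisin). Treat this as a hint, and check it against your references.

Spend the money on a multichannel pipette, pad moulds, dyes and black plates. Before switching, rescore your archive using only the reduced conditions to see whether any conclusions change, and keep the full protocol for ambiguous compounds and leads.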